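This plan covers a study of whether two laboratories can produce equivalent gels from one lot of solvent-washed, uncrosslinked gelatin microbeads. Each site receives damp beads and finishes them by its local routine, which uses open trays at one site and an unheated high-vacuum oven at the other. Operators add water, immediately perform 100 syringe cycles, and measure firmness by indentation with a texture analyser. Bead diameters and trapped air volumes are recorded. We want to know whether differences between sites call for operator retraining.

A direct site comparison would confound technique with drying. High vacuum delays bead hydration even without heat, and only hydrated beads bond under shear, so flawless mixing could still yield softer gels.

Each site will therefore test triplicates mixed immediately and triplicates soaked for 60 minutes beforehand, matching cycles, air and bead size. A gap that closes with soaking will be attributed to hydration. Both sites will then adopt 24 hours of air-drying at atmospheric pressure, 25 °C and about 25% relative humidity, omitting vacuum. Only a remaining gap will prompt a review of technique.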